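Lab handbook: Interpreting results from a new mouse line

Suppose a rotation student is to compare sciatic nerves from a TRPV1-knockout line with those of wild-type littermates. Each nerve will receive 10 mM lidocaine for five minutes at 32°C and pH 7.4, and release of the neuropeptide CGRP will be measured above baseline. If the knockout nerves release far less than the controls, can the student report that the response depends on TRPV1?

Most people would first compare the genotypes and attribute the deficit to the missing channel, and here they would be right. Interpretation goes wrong at 30 mM, where lidocaine releases CGRP independently of TRPV1 and TRPA1, wild-type release declines, and knockouts pass for normal. This student is using 10 mM, at which release requires the channels and that other route does not contribute.

1. Subtract each nerve's baseline from its stimulated release, so that differences in resting output do not count as drug responses.
2. Average nerves from the same mouse, because the animal is the unit that carries the genotype.
3. Express knockout release relative to littermate release, with a confidence interval, to show the size of the deficit. Expect around a tenth to remain.
4. State the concentration in the conclusion, because channel dependence changes with dose.

No stronger stimulus is needed for confirmation. Given a large deficit, the student should report that CGRP release evoked by 10 mM lidocaine depends on TRPV1.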